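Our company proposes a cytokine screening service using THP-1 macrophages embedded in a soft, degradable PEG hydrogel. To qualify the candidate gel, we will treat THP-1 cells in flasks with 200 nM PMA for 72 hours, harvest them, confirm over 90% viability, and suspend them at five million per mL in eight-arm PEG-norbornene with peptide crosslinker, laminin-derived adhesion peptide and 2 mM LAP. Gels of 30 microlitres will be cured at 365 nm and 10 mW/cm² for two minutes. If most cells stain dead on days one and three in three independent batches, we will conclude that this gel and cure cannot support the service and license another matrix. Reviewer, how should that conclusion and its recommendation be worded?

Three failed batches would show us that the death is reproducible, but every batch shares the same cell history as well as the same gel. We would be assuming that cells over 90% viable at harvest were fit to survive encapsulation. How good is the case that they were not?

It is quite good. After 72 hours in 200 nM PMA, THP-1 cells are strongly stimulated and firmly attached. Lifting them can cause injury that an immediate dye test misses, and we then withdraw PMA, expose them to radicals and hold them rounded in a tight network. They could die by day one in a gel that ordinary suspension THP-1 cells would tolerate, although results on this differ between laboratories. Since they barely divide, day three would look no better.

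Could the material still be at fault? Our cure delivers 1.2 J/cm² with 2 mM LAP, which is ordinarily well tolerated in thiol-norbornene gels. Each gel holds only 150,000 cells, so wholesale oxygen starvation is unlikely. The laminin peptide may offer poor attachment, but that should matter most to cells already made adherent. None of this clears the gel, though none makes it the obvious culprit.

What the service needs is macrophages in the gel, and they need not be macrophages when they go in. PMA is small enough to diffuse through the network, so we can encapsulate undifferentiated cells and differentiate them in place, with no harvest. Replating harvested cells would reveal delayed injury, but their survival on plastic would not tell us whether that other order works. Meanwhile, a newly licensed matrix could inherit the same failure.

We should write: "Flask-differentiated, harvested THP-1 macrophages did not survive this encapsulation procedure; the gel and cure have not been shown unsuitable." Prior differentiation and harvest are a substantial but unproven risk. We should recommend adding an arm encapsulated undifferentiated and treated with PMA inside the same gel, and licensing another matrix only if that also fails to yield viable, cytokine-responsive macrophages.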